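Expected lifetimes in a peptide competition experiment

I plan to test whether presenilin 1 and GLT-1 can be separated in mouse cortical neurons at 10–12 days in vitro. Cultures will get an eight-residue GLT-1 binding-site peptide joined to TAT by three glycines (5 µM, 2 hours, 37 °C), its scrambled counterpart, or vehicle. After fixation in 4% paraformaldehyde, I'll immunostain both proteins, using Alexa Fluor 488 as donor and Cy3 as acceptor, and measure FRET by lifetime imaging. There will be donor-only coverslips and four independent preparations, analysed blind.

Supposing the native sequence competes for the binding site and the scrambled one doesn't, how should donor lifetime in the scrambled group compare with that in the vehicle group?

Donor lifetime shortens when Cy3 lies within roughly 10 nm of Alexa Fluor 488, because energy transfer gives the excited donor an extra way to decay. In vehicle-treated neurons, presenilin 1 associated with GLT-1 will bring some donors within that range, so the mean lifetime should fall below the donor-only value. A peptide that separates the proteins reduces the fraction of quenched donors and moves the lifetime back up. A peptide that does not compete leaves that fraction alone.

The scrambled group does receive something the vehicle group doesn't, namely a strongly cationic TAT peptide, and it is reasonable to ask whether that alone could shift the lifetime. It would have to injure the neurons, redistribute the two proteins substantially, or quench the dye. Membrane damage from TAT is mainly a concern at higher concentrations or with longer exposures, and 5 µM for two hours is an ordinary, generally tolerated dose. Direct quenching is implausible because the peptide has no suitable acceptor chromophore, and the dyes are added only after fixation and washing. Lifetime is also largely independent of donor concentration, so modest differences in brightness will not move it. There is no good reason to expect an appreciable TAT effect here.

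Compare the groups using the four preparations as your replicates, and expect some scatter between them. The native peptide should be the treatment that stands out, with a longer lifetime that approaches the donor-only value to the extent that it disrupts the complex.

**Donor lifetime in the scrambled group should be essentially the same as in the vehicle group, with both shorter than in the donor-only and native-peptide groups.**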